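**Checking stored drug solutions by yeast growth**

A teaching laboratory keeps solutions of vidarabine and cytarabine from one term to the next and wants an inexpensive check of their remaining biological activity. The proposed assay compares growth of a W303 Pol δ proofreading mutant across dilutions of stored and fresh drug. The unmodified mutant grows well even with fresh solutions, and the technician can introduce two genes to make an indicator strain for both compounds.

Give the indicator strain two human enzymes, adenosine kinase for vidarabine and deoxycytidine kinase for cytarabine. Grow it on defined medium lacking thiamine, adenine, uracil and leucine, repairing nutritional markers as needed. Under these conditions, insensitivity mainly reflects failure to attach the first phosphate, and the cell's own uptake is adequate. Pairing a transporter with deoxycytidine kinase would use up a gene while risking a weak vidarabine response. Establish a dose response with fresh standards to confirm that this application works before judging stored solutions.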